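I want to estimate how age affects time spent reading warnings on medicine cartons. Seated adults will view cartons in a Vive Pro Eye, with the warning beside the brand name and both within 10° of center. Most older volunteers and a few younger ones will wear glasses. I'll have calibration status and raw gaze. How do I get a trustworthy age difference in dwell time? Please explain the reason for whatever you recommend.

Protect the recordings first, because glasses go with age in your sample. Dropping failed calibrations could selectively remove older people, while trusting every pass could make gaze assigned to the wrong panel look like an age effect.

1. Pilot the warning and brand regions with glasses wearers included.
2. Warm the headset until its lenses and the glasses remain unfogged on the face. Nobody has established how long that takes.
3. Fold down the rubber flaps at the bottom, confirm they stay off the lenses, and calibrate with glasses on.
4. On failure, examine flaps and fog even if the person sees perfectly, then refit and recalibrate.
5. Validate everyone using head-fixed points spanning the cartons' positions and depths. Remove each point's first 0.5 s and keep the following 1 s. Accuracy is the average angle between the gaze and eye-to-point directions, and precision is its standard deviation.
6. If errors could swap warning and brand, recheck, refit and remeasure. Before excluding someone, try their own contact lenses or, if they calibrate and your design allows, larger panels set farther apart.

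The reasons are known to different degrees. Steps 2 to 4 come from informal experience: glasses tend to fold the flaps over the illuminators, fog lessens with warmth, and calibration generally succeeds once the flaps are down. Blocked light and fog are plausible causes of failure, but merely reseating and retrying could also account for the recovery.

Step 5 has firmer support. Successfully calibrated glasses wearers give less accurate and less precise data, with errors of at least 5° around ten times as often. Why is unsettled. Reflections, distortion, fog and frames obstructing the camera are all candidates, so don't rely on good fitting to erase the difference.

Estimate the age difference from sessions that can separate the two panels, and report validation errors and exclusions for each age group alongside it.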